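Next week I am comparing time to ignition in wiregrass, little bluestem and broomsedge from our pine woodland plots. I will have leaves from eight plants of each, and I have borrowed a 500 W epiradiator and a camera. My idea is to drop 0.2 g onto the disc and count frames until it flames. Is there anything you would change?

Yes, keep the leaves off the disc. Such fine blades can ignite on contact, leaving all three species at effectively zero whatever your frame rate. Put them on 2-mm wire mesh about 1 cm higher, and check with a thermocouple that the empty mesh sits at 370–400 °C. That milder exposure should give roughly 1–4 s to compare. The settings have had little testing, so rehearse with your driest and wettest leaves. Go higher if they light immediately and lower if they only smoulder, then hold that height for every run.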